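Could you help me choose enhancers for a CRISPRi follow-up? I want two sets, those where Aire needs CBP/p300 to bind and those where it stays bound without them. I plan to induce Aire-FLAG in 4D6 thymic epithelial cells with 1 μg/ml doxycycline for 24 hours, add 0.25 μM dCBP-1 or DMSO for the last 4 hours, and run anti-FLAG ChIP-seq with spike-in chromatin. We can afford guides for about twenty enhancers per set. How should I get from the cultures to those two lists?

Your lists will be easiest to trust if both arms contain the same amount of Aire, and equal doxycycline does not guarantee that. In 4D6 cells, a day of dCBP-1 or the inhibitor A-485 slightly raises inducible Gal4DBD-CTT, a fusion carrying Aire's CBP/p300-binding tail. Your shorter treatment may raise Aire-FLAG too, although that is less certain. Extra Aire could conceivably offset weaker binding and put a dependent enhancer on the wrong list. Your spike-in does not correct for protein abundance.

1. Before any ChIP, grow both arms in triplicate at 1 μg/ml doxycycline, with exactly the timing you intend to use.
2. Prepare whole-cell SDS lysates and nuclear fractions. Quantify FLAG against a loading control by immunoblot, staying in the linear range.
3. Confirm loss of CBP/p300 in those same samples.
4. Compare the arms. Higher Aire in the whole-cell lysate is a real rise, whereas a difference confined to the nuclear fraction points to extraction or localisation.
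5. If levels match, keep equal doses. If the degrader arm has more Aire, induce it with less doxycycline. Start at 0.55 μg/ml, leave the DMSO arm at 1 μg/ml, and blot and adjust until they agree.
6. Run replicate ChIP-seq at the chosen doses, with the spike-in. Expect Aire signal at super-enhancers to fall.
7. For corroboration that does not rely on the degrader, add an arm given 3 μM A-485 for the last 4 hours, and blot it as well. This treatment also lowers Aire signal at super-enhancers, apparently without any cut in doxycycline.

Draw the dependent set from enhancers that reproducibly lose signal, favouring those that respond to both drugs. Draw the other set from well-covered enhancers that hold their signal when Aire levels match, and order the guides once that match is confirmed.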